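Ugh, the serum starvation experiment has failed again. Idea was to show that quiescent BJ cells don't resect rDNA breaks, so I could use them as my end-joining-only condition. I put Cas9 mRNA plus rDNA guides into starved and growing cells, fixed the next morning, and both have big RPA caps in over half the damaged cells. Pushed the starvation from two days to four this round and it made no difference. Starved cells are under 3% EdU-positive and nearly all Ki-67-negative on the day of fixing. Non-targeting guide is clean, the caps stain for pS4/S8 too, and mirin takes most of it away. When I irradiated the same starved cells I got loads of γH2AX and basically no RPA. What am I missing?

You're probably fixing too late. Prompt rDNA resection is largely confined to S/G2, but G1 cells can catch up within hours, possibly because recutting makes breaks persist. Your quiescent cells may do the same overnight. Under 3% EdU-positive cells with almost no Ki-67 can hardly explain that many caps, and your guide, pS4/S8 and mirin controls all support real resection. Longer starvation won't help.

Fix both cultures at 0, 1, 2, 4, 6 and 16 hours, scoring RPA inside nucleoli as well as in caps. Compare at the earliest time when both have clear, similar γH2AX and growing Cyclin A-positive cells show RPA. That's about two hours with I-PpoI mRNA, but Cas9 in BJ cells may take longer. Keep EdU present from transfection onwards to exclude cell cycle re-entry, counting only nucleus-wide labelling as S phase, since EdU at caps may be repair synthesis.

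If starved cells are RPA-negative then, use that window for your end-joining condition. If not, or if you need overnight cutting, suppress resection directly with mirin or CtIP knockdown, and call it resection-inhibited. Either way, check that repair depends on end joining by adding a DNA-PK inhibitor and measuring intact rDNA by qPCR across the cut.

Your irradiation result fits persistence, since most radiation breaks are quickly rejoined, but the locus could also matter. In starved cells, compare your rDNA guides with a multicutting guide outside rDNA at about 6 and 16 hours, scoring RPA at similar γH2AX levels. RPA only with rDNA guides points to the locus, whereas RPA with both points to persistent cutting.

Stain for RAD51 too. Whether quiescent cells go on to load it or stall after late resection could be a result in itself.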